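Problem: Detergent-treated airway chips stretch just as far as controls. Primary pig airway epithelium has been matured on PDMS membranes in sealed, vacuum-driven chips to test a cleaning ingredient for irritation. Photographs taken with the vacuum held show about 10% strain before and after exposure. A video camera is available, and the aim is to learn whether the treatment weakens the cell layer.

Likely cause: PDMS dominates the stiffness, so held strain can miss even severe damage. Soft cells may nevertheless add enough damping to slow the return after release.

Remedy: Measure the retardation time, τ_c.

1. Confirm that steady strain is linear in pressure.
2. Hold 10% stretch until steady, vent abruptly, and film for at least five seconds at ten or more frames per second.
3. Convert landmark spacing to strain. Skip any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c), and inspect the residuals.
4. Follow treated and untreated chips throughout the exposure.
5. Trypsinize for about an hour, confirm that the cells are gone, and repeat with identical pneumatics. This essential baseline captures both the PDMS and the venting lag.

Interpretation: Mature gut epithelium can lengthen recoil by roughly half, and damage moves it toward baseline. Results vary between laboratories, and airway cultures need their own calibration, so check that your healthy-to-stripped gap exceeds the scatter between releases and chips. Confirm damage by junction imaging. If there is no gap, look for immature tissue or slow venting.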